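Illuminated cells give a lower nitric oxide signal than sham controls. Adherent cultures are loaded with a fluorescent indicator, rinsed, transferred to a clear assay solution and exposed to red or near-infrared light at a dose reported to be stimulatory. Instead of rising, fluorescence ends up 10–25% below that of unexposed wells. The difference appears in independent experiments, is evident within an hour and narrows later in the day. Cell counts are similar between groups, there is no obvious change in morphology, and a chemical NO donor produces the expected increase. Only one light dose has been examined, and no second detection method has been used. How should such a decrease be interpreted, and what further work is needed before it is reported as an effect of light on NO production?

Treat this as a decrease in indicator fluorescence, most plausibly from unequal handling, dye retention or the assay solution, until controls show otherwise. DAF-type indicators react irreversibly, so a lower signal means that less product formed or more was lost. Direct bleaching by red light is unlikely, and the donor shows only that the dye responds.

1. Match the sham for temperature, time outside the incubator and plate position, ideally using shielded wells on the same plate. Warming accelerates dye leakage, so measure well temperature and read the supernatant separately.
2. Check the assay solution, especially its fuel if the shams are dim. In retinal pigment epithelial cells, red light can raise the signal with pyruvate, do nothing without substrate and lower it with succinate. Other cells and wavelengths may differ, so test your solution beside DPBS with and without 8 mM sodium pyruvate, each with shams, before changing the dose. Simple saline also lacks arginine, and bicarbonate buffers turn alkaline in air, so include a HEPES-buffered solution containing calcium, glucose and 100 µM L-arginine.
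3. Illuminate cell-free, donor-reacted dye and donor-treated cells after the donor is spent. A decrease there indicates an effect on the indicator or its retention.
4. Test roughly a quarter, half, one and two times the dose, reading before exposure and repeatedly afterward. Responses can be biphasic, and published doses transfer poorly between systems.
5. Repeat with 1 mM L-NAME. Losing the difference supports reduced NO synthase activity.

Start with the first three, which fit into one experiment. Report reduced NO production only if the decrease survives them and a second method, such as nitrite chemiluminescence, agrees across at least three independent experiments. State the solution and its fuel with the result.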